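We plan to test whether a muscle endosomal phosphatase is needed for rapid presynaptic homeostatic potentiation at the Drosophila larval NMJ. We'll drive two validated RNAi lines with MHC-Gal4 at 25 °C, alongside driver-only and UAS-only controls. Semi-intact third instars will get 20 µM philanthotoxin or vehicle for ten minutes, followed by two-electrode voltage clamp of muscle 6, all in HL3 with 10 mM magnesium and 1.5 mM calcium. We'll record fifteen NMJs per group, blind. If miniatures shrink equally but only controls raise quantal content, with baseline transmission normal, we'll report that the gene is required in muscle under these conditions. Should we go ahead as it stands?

Our claim would rest on quantal content failing to rise, so we should consider how a synapse with intact homeostatic signalling might do that. At 1.5 mM calcium, release is substantial, and a terminal already near its limit could have little left to add. However, 10 mM magnesium tempers release, and normal NMJs can potentiate at this calcium level, partly by enlarging their releasable pool. We also require normal baseline transmission and successful compensation in controls in the same saline, which leaves a simple ceiling unconvincing. Higher calcium might conceal a defect that appears only at low calcium, but that would limit a negative result without undermining the conclusion we propose.

Could the measurement mislead us? Philanthotoxin pushes miniatures towards the noise, and losing the smallest would inflate their mean and lower our estimate of quantal content. With similar starting amplitudes and equal shrinkage, though, that bias should be shared across genotypes. Equal shrinkage also shows that the toxin reached the receptors, and voltage clamp removes the nonlinear summation that would distort large evoked potentials.

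The preparation itself can lose rapid potentiation if the muscles are overstretched or damaged during incubation. That is why we use semi-intact larvae, and with fifteen NMJs per group recorded blind, rough handling is unlikely to single out both knockdowns while sparing every control. If it affected everyone, our controls would fail and we would make no claim.

That leaves the genetics. Two validated lines make a shared off-target effect improbable, while the driver-only and UAS-only animals cover Gal4 and insertion effects. MHC-Gal4 acts through much of larval life, so the phosphatase might establish the muscle's ability to signal instead of acting during those ten minutes. Either role would still make it required in muscle, which is all we intend to say.

We should go ahead as it stands. If both lines give the specified pattern, we can be quite confident in reporting a muscle requirement under these conditions.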